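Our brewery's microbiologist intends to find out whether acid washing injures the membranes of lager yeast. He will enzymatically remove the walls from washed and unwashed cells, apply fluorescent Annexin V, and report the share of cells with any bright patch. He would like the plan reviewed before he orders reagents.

Add Calcofluor white to the order. Wild-type S. cerevisiae grown in rich medium shows Annexin V at bud scars after digestion, even unstressed, so "any patch" includes background. This isn't established for lager strains, aged slurry or acid washing, so he should first check that patches in unwashed cells mainly match chitin rings. Widespread staining would suggest dead cells or digestion injury. Once that control passes, he should disregard patches on rings, retain the others even where they overlie chitin spots, and compare the share of positive cells between treatments.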